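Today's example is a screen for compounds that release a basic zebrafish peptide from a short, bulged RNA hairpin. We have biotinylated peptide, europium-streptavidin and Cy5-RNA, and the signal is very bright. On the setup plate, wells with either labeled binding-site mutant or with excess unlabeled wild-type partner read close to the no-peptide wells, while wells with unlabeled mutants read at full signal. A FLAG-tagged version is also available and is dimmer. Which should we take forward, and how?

Take the bright streptavidin version forward. Brightness misleads when much of the light comes from association that does not need the binding site. That can happen with basic peptides and RNA under streptavidin detection, as with Tat and TAR, and you recognize it because mutants still signal and competitors barely help. Our setup plate shows the opposite. The signal needs both binding surfaces, and only the right competitors remove it. Changing tags would cost us signal and fix nothing.

So we develop the assay in the ordinary way. First, express every well as emission at 665 nm divided by emission at 615 nm. Dividing by the donor reading reduces variation between wells.

Second, titrate peptide against RNA in a grid, starting around 50 nM each. Choose low concentrations that still give a comfortable window, since a large excess of either partner makes inhibitors look weaker.

Third, hold those concentrations fixed and titrate the europium-streptavidin separately. More detection reagent does not always give a better ratio.

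Fourth, fix the timing. A reasonable start is to incubate the partners with compound for 30 minutes, add detection reagent, and read 30 minutes later. Keep the solvent concentration equal in all wells.

Fifth, run replicate uninhibited wells and replicate competitor-treated wells. Add their standard deviations, multiply by three, divide by the absolute difference between their means, and subtract the result from one. That is Z′, and once it exceeds 0.5 you can screen, with both controls on every plate.

Finally, confirm hits by gel shift, then test them in cells with a readout that depends on the interaction, one that does not, and a viability assay. Expect most primary hits to drop out along the way.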